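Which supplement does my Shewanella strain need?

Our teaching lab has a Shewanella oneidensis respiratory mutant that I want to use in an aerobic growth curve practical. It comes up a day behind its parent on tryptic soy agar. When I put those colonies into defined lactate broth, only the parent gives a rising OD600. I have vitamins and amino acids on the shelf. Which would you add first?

Your inoculum comes from rich agar, so it meets new nutrients and liquid culture simultaneously. Supplements could obscure whether that transfer is the obstacle. First restreak both strains on your lactate medium set with 1.5% agar. Then start broths at matched density from lactate and tryptic soy plates. Growth solely from lactate plates implicates the earlier medium, whereas failure from both suggests a real limitation in that broth. Such a passage restores broth growth in one Bordetella oxidase mutant, but for Shewanella it remains something to test.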